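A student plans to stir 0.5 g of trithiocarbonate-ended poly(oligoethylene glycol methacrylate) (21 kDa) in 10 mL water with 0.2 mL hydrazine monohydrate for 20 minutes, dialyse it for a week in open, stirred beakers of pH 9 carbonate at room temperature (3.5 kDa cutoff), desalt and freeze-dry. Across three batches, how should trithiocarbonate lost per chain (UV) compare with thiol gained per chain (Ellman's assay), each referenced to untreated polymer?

The telling detail is the week in aerated pH 9 buffer. Hydrazine, in roughly 170-fold excess, should cleave most trithiocarbonate ends and initially protect the thiols, but it dialyses away within hours. Thiolate then has days to oxidize to disulfide, which Ellman's reagent does not detect. Methacrylate chain ends can also cyclize to thiolactones, which are likewise undetected.

All three batches should therefore show close to one trithiocarbonate lost per chain, but much less thiol gained, probably variably and possibly almost none. Disulfide coupling would appear by size-exclusion chromatography as reducible material near 42 kDa. To preserve thiol, purify quickly in degassed, mildly acidic solution containing EDTA.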